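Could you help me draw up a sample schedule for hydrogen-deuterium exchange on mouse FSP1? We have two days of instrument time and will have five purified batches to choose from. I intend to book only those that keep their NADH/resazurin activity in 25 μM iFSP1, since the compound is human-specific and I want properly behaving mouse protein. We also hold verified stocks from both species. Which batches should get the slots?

Change the entry rule before booking, because it would exclude your good batches. In this assay iFSP1 inhibits purified mouse FSP1 too, with an IC50 around 13 μM versus 0.3 μM for human, so expect 25 μM to cut mouse activity substantially.

Titrate iFSP1 against both verified stocks and all five batches together, keeping the mouse enzyme concentrations equal. Normalize initial rates to DMSO and fit them against log dose over three independent runs. Give the slots to the active batches whose curves best match the verified mouse curve, high-dose inhibition included.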